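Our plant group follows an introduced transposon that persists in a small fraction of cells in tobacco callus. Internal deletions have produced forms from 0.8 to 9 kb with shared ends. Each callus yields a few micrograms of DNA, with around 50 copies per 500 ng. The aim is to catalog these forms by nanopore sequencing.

Fractionating by size first sacrifices scarce copies to prevent a short-product takeover that purified PCR rounds usually avoid.

1. Pre-amplify for six cycles, clean, attach molecular identifiers in two cycles, and clean again, so reads can be grouped.
2. Run four ten-cycle long-range rounds with ten-minute extensions to build library yield.
3. Between rounds, purify with 1.0× beads and carry one third into fresh mix, which probably keeps long templates amplifying.
4. Pilot against limiting dilution, because the evidence comes from human DNA. Fractionate only if long forms disappear.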